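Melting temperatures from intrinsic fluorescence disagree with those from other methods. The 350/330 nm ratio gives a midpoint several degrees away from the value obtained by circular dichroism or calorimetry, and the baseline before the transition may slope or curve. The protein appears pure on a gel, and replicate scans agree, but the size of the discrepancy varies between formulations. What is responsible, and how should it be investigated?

The likeliest cause is that the 350/330 ratio is not proportional to the fraction unfolded. It weights each state by its brightness, so if the unfolded protein is dimmer at 330 nm, the apparent midpoint shifts upward, and vice versa. Broad transitions shift most, and both breadth and brightness can vary with formulation. Investigate in this order.

1. Reanalyse the existing scans. Fit the 330 and 350 nm intensities together, with a shared midpoint and enthalpy but separate sloping baselines. Tryptophan fluorescence falls with temperature, so slope or gentle curvature alone is normal. If the discrepancy disappears, report this fit.

2. Match the conditions. Irreversible unfolding makes the midpoint depend on heating rate and often on concentration. Run all methods in the same buffer at 1 °C/min and, where possible, 0.2 to 0.5 mg/mL. Then vary rate and concentration about fourfold, separately, and reheat a cooled sample. Rate dependence indicates kinetic control, while rising scatter or earlier melting at higher concentration points to aggregation. In either case, report an apparent midpoint with its conditions.

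3. Look for unfolding in stages. Tryptophans report on their surroundings, far-UV circular dichroism on secondary structure, and calorimetry on total heat uptake. A calorimetric shoulder, or a van 't Hoff enthalpy well below the calorimetric one, suggests separate domains or an intermediate. The disagreement is then real and calls for a multistate fit.

4. Check the formulations. Heat each blank to reveal excipient fluorescence, and allow for pH drift, since Tris falls by roughly 0.025 units per degree. Phosphate makes a steadier comparison. Size-exclusion chromatography will reveal oligomers that a denaturing gel misses.

Start with the two formulations showing the smallest and largest discrepancies. If the gap survives these checks, use calorimetry as the reference and keep the ratio for screening, after confirming that both rank your formulations in the same order.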